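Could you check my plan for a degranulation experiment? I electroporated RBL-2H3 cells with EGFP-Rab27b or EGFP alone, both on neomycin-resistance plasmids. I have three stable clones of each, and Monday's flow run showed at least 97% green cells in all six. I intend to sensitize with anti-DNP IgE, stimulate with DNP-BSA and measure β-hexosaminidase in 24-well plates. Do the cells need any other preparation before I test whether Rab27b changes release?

Go ahead as planned. Extra preparation matters after transient electroporation, when perhaps half the cells lack the construct and their secretion dilutes its effect. In that case, 0.6 mg/ml G418 from 24 to 48 hours can enrich the expressing cells in time for the assay. Your stable clones are already almost uniformly positive, so there is essentially nothing to remove.

Plate equal viable numbers, sensitize and stimulate, keeping unstimulated wells for every clone. Divide supernatant activity by supernatant plus lysate activity, and compare the three Rab27b clones with the three controls.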